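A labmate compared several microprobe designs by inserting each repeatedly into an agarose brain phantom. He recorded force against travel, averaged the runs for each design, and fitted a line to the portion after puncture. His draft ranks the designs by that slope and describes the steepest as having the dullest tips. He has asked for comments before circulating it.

The ranking describes resistance, but it does not establish dullness. Blunt or thick tips can drive branching conical cracks and load the gel beneath them. Over a millimeter or two, their slopes can be tens of times those of thin, sharp tips that cut straight. However, even a sharp probe's force can grow severalfold over a deeper insertion, and friction may be responsible.

Two additions are essential. He should film fresh insertions using DiI at 2 mg/mL in ethanol to reveal crack shape, noting whether the tip lags well behind the stage, as it does with cones. He should also measure pull-out force or repeat the runs with lubricant, imaging those too. Substantial pull-out force points to friction or adhesion.

He should then classify individual runs before averaging, since one design can crack both ways. Dividing the slope after puncture by the slope before it provides a screen: values above roughly 0.3 could reflect cones or friction. Laboratories do not all see the same behavior, so he should validate that cutoff against his footage.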